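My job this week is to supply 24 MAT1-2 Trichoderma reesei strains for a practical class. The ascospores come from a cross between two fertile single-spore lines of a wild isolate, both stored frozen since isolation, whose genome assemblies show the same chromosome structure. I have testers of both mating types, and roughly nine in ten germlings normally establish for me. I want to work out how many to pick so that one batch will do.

Mating-type counts describe only the spores that germinate and survive purification. That matters when a parent has been heavily mutagenized or carries rearrangements, because some meiotic products may die and take linked alleles with them. With a production strain as a parent, I would want counts from the actual cross before trusting one half.

My parents, though, are wild lines kept frozen, and their chromosomes match. That source of distortion is absent, so I will use ordinary 1:1 segregation and need no pilot or extra allowance for skew.

For 24 MAT1-2 strains, I expect to type 48 isolates. To cover sampling luck with about 95% assurance, I take the smallest n satisfying 0.5n − 1.645√(0.25n) ≥ 23.5, which is 60. Dividing by 0.9 gives 67 germlings.

I will spread about 30 ascospores per water-agar plate, incubate at 30°C for at least 48 hours, and clear whole plates until I have at least 67. Then I will type the established cultures against both testers and hand over 24.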